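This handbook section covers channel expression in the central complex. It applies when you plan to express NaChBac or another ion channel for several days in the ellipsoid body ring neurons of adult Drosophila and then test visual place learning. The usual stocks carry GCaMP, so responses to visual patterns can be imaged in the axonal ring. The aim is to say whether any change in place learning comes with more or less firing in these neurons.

Treat a normal signal in the ring as leaving excitability undetermined. In Kenyon cells, NaChBac expressed for four days in adults greatly reduces spiking and harms olfactory learning, although odour-evoked calcium in axons and dendrites looks normal. It is not established that ring neurons behave this way, and the channel does raise excitability in some other neurons, so the direction has to be measured.

1. Match the induction period to the behavioural experiment. Timing matters, since Kenyon cell calcium falls along with spiking after two-day or lifelong expression but not after four days.

2. Induce controls lacking the channel in exactly the same way. This separates the effect of the channel from that of the treatment.

3. Record from the soma in whole-cell configuration in vivo. This is the decisive step, because an electrode detects spikes themselves, whereas an indicator detects calcium that can enter without them.

4. Apply one series of current steps to both groups, so that they receive equal drive. The Kenyon cell recipe is a hold near −60 mV and one-second steps from −40 to +100 pA in increments of 10 pA. Check on control ring neurons that the range suits them.

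5. Count fast, narrow spikes and review the traces by eye. Small spikes are easily missed, and NaChBac's slow plateaus must not be mistaken for them.

6. Where patching is impossible, look for a deficit in the cell bodies. Average ΔF/F, the fluorescence change over baseline, across several stimuli and all cells, since dropping unresponsive ones could hide a loss. This reveals the deficit in Kenyon cells. A normal or raised average does not demonstrate normal or raised spiking, because it includes synaptic input and non-spiking calcium entry.

7. Plot spike count against current for both groups, and use that comparison to decide whether to describe the neurons as more or less excitable.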